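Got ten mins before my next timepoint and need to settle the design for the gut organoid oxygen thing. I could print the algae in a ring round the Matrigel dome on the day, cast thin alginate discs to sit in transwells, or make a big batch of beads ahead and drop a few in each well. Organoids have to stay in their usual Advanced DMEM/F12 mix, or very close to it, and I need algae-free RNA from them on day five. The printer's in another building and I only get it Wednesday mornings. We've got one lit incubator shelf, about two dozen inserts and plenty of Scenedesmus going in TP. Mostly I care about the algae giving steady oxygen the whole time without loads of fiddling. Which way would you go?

I'd cast thin discs for the transwells. They sit in a consistent position under the light, need no printer, and lift out before lysis for clean RNA.

Start with about 10 million algae per mL in 2% alginate, cast 1 mm thick, and crosslink in 100 mM calcium chloride for ten minutes. Rinse well, grow for three days in TP, then give them two days in your organoid base medium on the lit shelf. Make spares to swap in at feeds.

Aim for about 50 µmol photons/m²/s continuously, since algae consume oxygen in the dark. Use red if you can, as white light degrades the medium. The main risk is output fading at 37 °C, so check oxygen in a spare well on days one, three and five. Before plating, make sure the insert clears the dome.

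Your 24 inserts cover algal and blank discs, lit and shaded, at six wells each. Use 0.4 µm pores to hold back escapees, and rinse the domes with PBS before harvesting.

Beads are better if you need more wells, but loose ones drift and shed algae into your sample. The printed ring is only worth the trip if the discs prove too far away to raise oxygen at the dome.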